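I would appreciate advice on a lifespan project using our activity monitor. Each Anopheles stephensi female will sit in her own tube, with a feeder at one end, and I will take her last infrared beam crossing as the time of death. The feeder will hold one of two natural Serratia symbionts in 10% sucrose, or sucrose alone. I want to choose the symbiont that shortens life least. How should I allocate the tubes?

Give half the tubes in every treatment a second wick holding plain water. With a single feeder, you could mistake a feature of your tubes for a feature of the symbiont.

The reason comes from Aedes aegypti. Females drinking dense Serratia marcescens in sugar survive longer when water is also available, and the extra time ranges from several days to about two weeks according to strain. They may be less dehydrated, or they may swallow fewer bacteria, but the cause is unsettled. For Anopheles and your symbionts, this is grounds for a direct test, which works whatever the explanation.

1. Assign one cohort at random to six groups, so that each of the three meals appears with and without water. Budget double the tubes, plus spares for dissection. If channels are scarce, include all six groups in each successive run.
2. Fit a dry second wick in the tubes without water, and mix the groups across monitor positions.
3. As a starting point, borrow the Aedes schedule. Keep females that are 5 to 7 days old off sugar and water for 24 hours, then present bacteria on days 0 and 2. That recipe uses an OD600 of 80. If your intended dose is lower, use it and still include both arrangements.
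4. After 24 to 48 hours, culture six guts per group on selective plates. Look for your symbiont in at least four from each exposed group and in no controls. This tells you only that infection began, so do not infer matching intake or lasting colonization.
5. Confirm deaths by eye, then compare each symbiont with the sucrose group housed the same way. Report the two arrangements side by side.

Should water leave both lifespan and the gap between symbionts unchanged, either tube layout will serve for these strains at this dose. Otherwise, retain both. Choose the symbiont that costs less life in both layouts, or, if the ranking flips, the one that does better in the layout closest to its intended use.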